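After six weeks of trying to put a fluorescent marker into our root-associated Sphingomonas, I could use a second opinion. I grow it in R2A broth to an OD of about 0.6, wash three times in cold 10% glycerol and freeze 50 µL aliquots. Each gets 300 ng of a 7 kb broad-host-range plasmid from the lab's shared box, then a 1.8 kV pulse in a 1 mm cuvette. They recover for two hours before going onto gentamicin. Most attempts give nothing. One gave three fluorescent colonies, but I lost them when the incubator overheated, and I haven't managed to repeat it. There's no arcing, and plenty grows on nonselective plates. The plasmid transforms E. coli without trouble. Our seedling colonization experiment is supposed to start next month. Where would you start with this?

I'd switch to conjugation. Those three colonies suggest the plasmid works but rarely gets established, probably because of restriction or surface polysaccharide.

- Confirm the shared plasmid's identity and oriT, then mix washed donor and recipient 1:1 on R2A overnight at 28 °C. Use WM3064 with 0.3 mM diaminopimelic acid, omitting that supplement during selection.
- Use the lowest gentamicin concentration that stops untransformed cells, and incubate for a week.
- As a backup, electroporate fresh cells harvested at OD 0.3 and recover for four to six hours. Compare your prep with plasmid from dam/dcm-negative E. coli, where improvement would implicate restriction.

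If both fail, try another replicon or mini-Tn7, which also suits seedlings because it is stable without antibiotic. Freeze positives immediately, and try PCR on any surviving old plate to confirm those colonies carried the plasmid.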